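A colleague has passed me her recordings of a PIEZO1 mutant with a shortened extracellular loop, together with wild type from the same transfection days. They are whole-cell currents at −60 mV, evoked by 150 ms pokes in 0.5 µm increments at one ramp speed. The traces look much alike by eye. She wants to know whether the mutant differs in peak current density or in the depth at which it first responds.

Similar-looking poke traces make me pause, because they can mislead when the question is inactivation. During the hold, the cell relaxes and channels probably deactivate, so a defective mutant can decay like wild type. For that question I would need pressure clamp, even with a negative result.

But she is asking about peak size and threshold. Both come from the start of the response, and neither relies on the force staying steady through the hold. Poking suits this job, so I'll do the ordinary analysis.

1. I'll hide the construct labels and apply the same seal, leak and series resistance criteria to every cell.
2. I'll subtract the prestimulus baseline from each sweep and measure its noise.
3. I'll take the recorded point of first contact as zero depth, so that differences in starting probe position don't count as differences in sensitivity.
4. I'll define threshold as the shallowest indentation whose current exceeds a fixed noise cutoff, chosen before unblinding. Cells that never respond will be counted separately.
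5. I'll divide each peak by cell capacitance and plot that density against depth. Comparing at shared depths will stop cells that survived deeper pokes from skewing the answer.
6. I'll compare the constructs with cells as the replicates, accounting for transfection day, and give differences with confidence intervals.

Labs disagree on how much relaxation distorts poke recordings, so I'll make one quick check, which she can repeat, by overlaying current and probe command to confirm that the peaks fall near the end of the ramp.

If the intervals are narrow and include zero, I'll tell her that the mutation did not detectably change poke-evoked amplitude or threshold. That answers her question with the data she already has, and it makes no claim about inactivation.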